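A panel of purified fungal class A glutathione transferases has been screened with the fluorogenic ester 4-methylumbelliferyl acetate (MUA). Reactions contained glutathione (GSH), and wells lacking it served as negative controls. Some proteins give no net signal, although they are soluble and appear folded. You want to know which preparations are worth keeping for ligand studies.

**Likely cause:** Your controls may contain real activity. These enzymes can cleave MUA slowly without GSH. Adding GSH accelerates some isoforms but makes others undetectable, probably because the two binding sites overlap.

**Remedy:**

1. Assay each protein without GSH and with 5 mM GSH, using 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0. Nanomolar enzyme may show nothing.
2. Give each condition its own enzyme-free blank, since GSH itself cleaves MUA.
3. Read every minute for an hour (excitation 355 nm, emission 460 nm).
4. Keep any enzyme whose initial slope clearly exceeds its blank in either condition.
5. Detect ligand binding as inhibition of the GSH-free reaction.

**Checks:** Test a mock purification for host esterase, and confirm that product exceeds the enzyme concentration. Titrate GSH to tell true suppression from a weak signal buried in a higher blank. The evidence comes from only two fungal species and one GSH concentration, so verify the behavior of your own isoforms.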